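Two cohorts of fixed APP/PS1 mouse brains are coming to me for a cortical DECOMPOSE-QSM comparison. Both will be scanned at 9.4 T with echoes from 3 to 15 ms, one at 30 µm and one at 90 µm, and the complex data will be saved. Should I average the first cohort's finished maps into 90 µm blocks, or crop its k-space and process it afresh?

These routes differ in whether detail is discarded before or after fitting. For a model that untangles opposing sources, the order can matter, because it can only work with the structure it receives.

Averaged maps would retain a split made with many plaques resolved. The other cohort's split would come from diluted plaques and sparsely sampled fields, the probable sources of bias. My grids would match, yet the coarse cohort would falsely seem to hold more iron and less amyloid.

In this cortex, decomposing at 90 µm gives higher mean paramagnetic susceptibility and lower diamagnetic magnitude than at 30 µm, rather than a shared decline. So I'll crop, keeping the field of view, and repeat unwrapping, background removal, per-echo inversion and decomposition. Kernels stay the same in micrometres, and only the 90 µm reconstructions enter the cohort comparison.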